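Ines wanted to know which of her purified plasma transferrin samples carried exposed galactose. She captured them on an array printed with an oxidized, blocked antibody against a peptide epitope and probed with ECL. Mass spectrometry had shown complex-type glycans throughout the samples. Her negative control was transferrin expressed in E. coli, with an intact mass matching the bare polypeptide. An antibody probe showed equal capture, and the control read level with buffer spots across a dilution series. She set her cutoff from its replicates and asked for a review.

Her control is suitable, and she can proceed as planned.

A recombinant control deserves suspicion when it carries glycans that are merely assumed to be invisible to the lectin. Yeast-expressed protein showing only high-mannose N-glycans can bind ECL, GSL-1 and EEL, and its ECL and GSL-1 signals can even exceed those of a galactosylated form. A cutoff built on such material can hide real positives. Reports from different laboratories are mixed, so the way to check any control is to measure its binding against buffer spots at matched capture.

Ines's control came from E. coli, and its mass shows that it has no glycans at all. There is no mannose on it for ECL to bind, and her dilution series already shows that it is quiet. Her samples carry complex glycans, so they raise no high-mannose concern either.

She should keep the cutoff at the mean of the control replicates plus three standard deviations, compare samples where signal rises with input, and report those above the cutoff as ECL-positive. She has no need to replace the control.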